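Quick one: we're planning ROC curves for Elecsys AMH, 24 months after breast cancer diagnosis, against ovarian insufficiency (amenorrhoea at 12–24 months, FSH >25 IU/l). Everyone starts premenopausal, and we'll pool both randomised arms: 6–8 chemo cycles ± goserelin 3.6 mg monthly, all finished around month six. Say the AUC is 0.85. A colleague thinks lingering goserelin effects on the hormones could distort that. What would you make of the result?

A 3.6 mg goserelin implant releases drug for about four weeks, and the released peptide has a half-life of only hours. It suppresses FSH and LH, stops periods and can lower AMH somewhat during treatment. Once the last depot is spent, the pituitary recovers over weeks, and cycles usually return within a few months if the ovaries are able. The small growing follicles that make AMH are also replenished over months.

For your colleague's concern to matter, suppression would have to persist about 18 months after treatment ended, far beyond that recovery time. Even your amenorrhoea window opens about six months after the last dose. A woman whose periods were merely slow to return would also need an FSH above 25 IU/l to be counted, and residual goserelin would push FSH down. If goserelin protected some women's ovaries, that is a real difference in function, which both AMH and your outcome should reflect.

So I'd pool the arms and take 0.85 as good discrimination: a randomly chosen woman with ovarian insufficiency would have lower AMH than one without it about 85% of the time, counting ties as half. Report the confidence interval, along with sensitivity and specificity at your chosen cut-off. Since AMH is measured at 24 months, the result describes how well it identifies insufficiency present at that point.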